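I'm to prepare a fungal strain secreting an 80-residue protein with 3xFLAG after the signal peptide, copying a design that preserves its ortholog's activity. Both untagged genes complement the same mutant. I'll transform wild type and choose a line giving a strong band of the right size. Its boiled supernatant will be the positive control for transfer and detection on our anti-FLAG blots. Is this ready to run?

I notice that I'm carrying a modification over from one molecule to its near twin. Small differences can decide whether a label disturbs its host: in NMR, one of two similar labels can restrain a protein's flexible arm, probably by sticking to the surface. And a tag harmless to one small secreted ortholog can leave the other exported but dead. That could easily happen here.

Would it change anything? It would mislead me only if I took the fusion to represent the working protein. This sample gets boiled, and need only supply a FLAG-bearing band, which is exactly what I'm selecting for. I'll build the one construct, pick the line and freeze aliquots as planned.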